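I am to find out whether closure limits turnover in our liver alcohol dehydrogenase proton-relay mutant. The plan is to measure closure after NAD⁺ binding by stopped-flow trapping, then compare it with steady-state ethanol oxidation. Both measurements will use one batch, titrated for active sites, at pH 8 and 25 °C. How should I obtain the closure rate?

The obvious worry is inactive protein depressing the turnover number, but the site titration covers that.

More troubling is that my readout needs chemistry from the same machinery that has been altered. Any change in that chemistry could be mistaken for the event I want. I remember that gut organoids from colonized animals can stain brightly with calcein, as though they exported it poorly, possibly just because they activate more dye.

My activation step would be the bound trap losing its proton. With pyrazole, a relay defect can make that the slow step, and since it is first-order, saturation won't remove it. I could underestimate closure and wrongly declare it the bottleneck in turnover.

So I'll record tryptophan quenching with about 2 µM sites, 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol. I'll also run pyrazole and caprate, which needs no deprotonation, and repeat everything on wild type. Assuming that they all bind after closure, one pair of closing and reopening constants must serve for all three. I'll extract that pair by globally fitting the fastest trap's curves, and only then compare with turnover.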